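Can a drug protect a receptor while the receptor's level falls? In antibody-treated mice, blocking the shedding of CD16a preserves it on blood natural killer cells, yet immune cells in tumours can display less. Altered synthesis and internalisation are probably responsible. A measured level reflects every route in and out, not just the one under study.

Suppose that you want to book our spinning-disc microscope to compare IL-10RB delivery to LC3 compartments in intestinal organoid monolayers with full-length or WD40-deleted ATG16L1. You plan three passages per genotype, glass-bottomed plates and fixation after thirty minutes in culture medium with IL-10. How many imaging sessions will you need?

That depends on a signal which, like surface CD16a, is governed by losses as well as supply. Fast losses conceal supply. In engineered cell lines, IL-10RB scarcely overlaps with LC3 after IL-10 alone, probably because contact is fleeting. We suspect the same in organoids, where you could spend weeks recording a false absence of difference. With no alternative tissue to sample, you would need to slow the losses.

Book one pilot session first, comparing both genotypes with and without bafilomycin A1. Start at 75–100 nM for one to two hours before IL-10, maintain it during stimulation, and include drug-only wells. In cell lines, a WD40 requirement does not make this readout vulnerable to the drug, which instead reveals the difference. If organoids agree, treated full-length cultures should show more overlap than deleted ones. Calculate further bookings from that gap and its variability.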